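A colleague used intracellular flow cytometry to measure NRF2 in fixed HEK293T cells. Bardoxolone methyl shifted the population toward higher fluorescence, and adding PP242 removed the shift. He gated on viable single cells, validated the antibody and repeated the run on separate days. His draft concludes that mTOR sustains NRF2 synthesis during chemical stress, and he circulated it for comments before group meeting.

The cytometry supports an effect of PP242, but careful gating and repetition cannot show which protein the drug acted on. PP242 can prevent NRF2 from accumulating in these cells while Torin1, rapamycin and starvation allow it. An off-target action is thus the likelier reading, however natural it seems that a rapidly degraded protein would need mTORC1. This caution comes from a small amount of Western blot evidence with no genetic confirmation, and experience elsewhere is mixed. He should test it in his own assay.

First, he should treat parallel cultures with vehicle, PP242, Torin1 (initially 250 nM), rapamycin (20–100 nM), or medium lacking serum and amino acids. Each needs samples with and without about four hours of activator, all at the same oxygen level, since low oxygen can itself blunt induction.

Second, he should blot companion wells for NRF2, phospho-S6K and phospho-4E-BP1, including phospho-AKT Ser473 for any mTORC2 claim. The crucial task is dosing Torin1 and PP242 to equivalent marker suppression. Torin1 provides an independent chemical test of the active site, whereas rapamycin inhibits only some mTOR outputs.

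Third, he should subtract unstimulated from stimulated median fluorescence for each treatment, doing likewise for loading-normalized bands. Those increases should be tested directly against the vehicle increase across independent runs.

Fourth, he should fit the conclusion to the outcome. Suppression by both active-site inhibitors makes mTOR a candidate for genetic confirmation. Suppression by PP242 alone should be called probably off-target. Meanwhile, the draft should acknowledge that the effect may not involve mTOR.

Finally, he can examine synthesis by applying 2 μM MLN4924 or 10 μM MG-132 for three to four hours, with and without PP242. If NRF2 builds up normally once degradation stops, reduced synthesis is unlikely. Weaker buildup would still leave the responsible target unknown.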